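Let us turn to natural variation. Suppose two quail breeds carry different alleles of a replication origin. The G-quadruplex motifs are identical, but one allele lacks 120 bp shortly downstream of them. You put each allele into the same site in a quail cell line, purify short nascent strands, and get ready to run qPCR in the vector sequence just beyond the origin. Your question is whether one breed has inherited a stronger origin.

Most of you would order one primer pair. But picture the signal as a hill, with your amplicon measuring its height at one spot. Remove 120 bp and that spot slides towards the motifs, so identical hills can give different readings. Long strands do not flatten the hill enough to save you. Less than 200 bp can mean about twofold, although the evidence is too slim to make that a correction factor.

You must therefore stand at the same distance on both hills. Start at the 3′ end of the last required quadruplex and count downstream along the G-rich strand. Pick a distance, say 330 bp, and subtract the length before the vector begins. If those lengths are 250 and 130 bp, centre your amplicons 80 and 200 bp into the vector, give or take 20.

Calibrate each pair on its line's genomic DNA, and normalize per copy to a strong endogenous origin. Then run both pairs on both alleles, using at least two clones each, and plot against distance. Overlapping profiles suggest equal strength. If one hill has moved or widened, no single spot can rank them.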